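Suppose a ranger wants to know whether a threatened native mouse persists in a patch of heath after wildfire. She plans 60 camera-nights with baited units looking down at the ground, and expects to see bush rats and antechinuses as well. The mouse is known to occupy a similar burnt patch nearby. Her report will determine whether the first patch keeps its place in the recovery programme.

**1. If the other mammals appear every night and the mouse never does, has it gone?**

That does not follow. Their pictures establish that the equipment runs and detects those species. A camera setup can do well with several mammals and poorly with another living among them. In one Queensland grassland, downward white-flash cameras with infrequently renewed bait beat box traps for planigales, yet confirm Julia Creek dunnarts roughly ten times less often than the traps do. The mouse might be similarly hard to photograph.

**2. What should she measure first?**

She needs the mouse's own detection rate with each device. Different labs get different answers on cameras versus traps, so she should check in the occupied patch. She alternates the two in short blocks on one grid, with bait of the same age, which keeps season and bait from distorting the comparison. She separates camera events by ten-minute gaps and tallies them with and without the uncertain images. For each device, p is the number of independent mouse detections divided by the number of working device-nights. She then picks the higher rate, or the cheaper device if they match.

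**3. Suppose p for cameras were 0.01. What should she do with a blank?**

The chance of at least one detection is P = 1 − (1 − p)^n. With n = 60, that is about 0.45, so she would miss a resident population more often than find it. Reaching 95% takes ln(0.05)/ln(0.99), or about 300 camera-nights. She should redo both calculations using Poisson confidence limits on the detection count. The formula assumes steady, independent detections, and returning individuals or sparse survivors can make it overstate her chances.

She should report the blank as inconclusive, quote P, and keep the patch in the programme while she resurveys with the better device.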